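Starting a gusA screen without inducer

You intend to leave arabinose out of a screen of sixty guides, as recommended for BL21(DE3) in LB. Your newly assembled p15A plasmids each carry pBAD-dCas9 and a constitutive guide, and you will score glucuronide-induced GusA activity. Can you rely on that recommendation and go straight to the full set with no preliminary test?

Omitting arabinose is the right default here, since 0.2% depresses GusA and the best guides give about 100-fold knockdown uninduced. Still, spend one small pilot confirming that your own constructs work. Assay a few guides against the early non-template strand beside a no-guide strain, with and without arabinose. Include a no-guide baseline lacking both glucuronide and sugar. Judge by enzyme activity, because a Western blot can show little dCas9 even when knockdown is strong. If good guides approach baseline uninduced, screen all sixty that way.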